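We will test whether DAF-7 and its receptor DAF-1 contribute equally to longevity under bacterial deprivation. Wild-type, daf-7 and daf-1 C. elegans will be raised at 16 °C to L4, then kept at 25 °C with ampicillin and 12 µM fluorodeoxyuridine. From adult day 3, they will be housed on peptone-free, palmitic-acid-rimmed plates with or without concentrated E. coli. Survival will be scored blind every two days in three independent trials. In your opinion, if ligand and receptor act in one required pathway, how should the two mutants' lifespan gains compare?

I'll follow the worms from egg to recorded death. Both mutants tend to enter dauer when warm, but growth at 16 °C until L4 carries most past that decision before the shift. Adults can then be lost to internal hatching, particularly these egg-retaining mutants, or by crawling off foodless plates. Either loss would need to be large and unequal between genotypes to distort the comparison. Fluorodeoxyuridine largely prevents hatching and the palmitic acid rim limits escape, so I expect modest censoring. Ampicillin and the lack of peptone also keep carried-over bacteria from becoming a meal.

Next I ask whether removing all food might provoke a response that milder restriction would not. It could, since different restriction regimens can depend on different genes. But the question is specifically about bacterial deprivation, and both mutants get the same treatment, so this only limits how widely I would generalise.

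Finally, the deaths become a gain relative to fed animals. The mutants may have different fed lifespans from wild type, so I would compare each with its own fed control. Residual allele activity could also leave one mutant more responsive, but 25 °C is restrictive for the usual temperature-sensitive alleles, and I would expect only a small mismatch with strong alleles.

If DAF-7 acts through DAF-1 in one required pathway, I expect both mutants to lose the benefit to about the same extent, showing little or no extension while wild type gains clearly. Similar partial gains would suggest a shared contribution with some response remaining. Matching losses would support the single-pathway model without proving it, while a large, reproducible mismatch would point to allele strength or additional ligand or receptor inputs. The design is suitable as it stands.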